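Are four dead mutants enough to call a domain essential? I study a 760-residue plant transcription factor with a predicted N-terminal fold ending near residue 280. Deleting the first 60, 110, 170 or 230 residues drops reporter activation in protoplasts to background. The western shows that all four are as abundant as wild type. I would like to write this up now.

Not yet. Each mutant retains part of the fold, and that stump could disable the protein without changing its abundance. You may have made the same artifact four times, and cutting further can bring activity back.

Delete the whole fold, trying endpoints near 280, 290 and 300. Measure activation as a percentage of wild type after subtracting the empty-vector signal. Reproducible activity, even if weak, means the domain is not strictly required in protoplasts. Recovery is not guaranteed, but until you check, write that these truncations abolish activation and the requirement is unresolved.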